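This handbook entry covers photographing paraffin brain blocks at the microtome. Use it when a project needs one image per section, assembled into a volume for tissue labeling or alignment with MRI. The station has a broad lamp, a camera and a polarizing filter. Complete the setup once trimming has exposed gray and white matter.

1. Set lamp and camera opposite each other, 57° from normal, passing s-polarized light. This Brewster geometry isolates the surface.
2. Raise only the lamp a few degrees and aim it downward, keeping the filter. Exact alignment gives weak contrast under knife lines.
3. Compare offsets, since none is established. Choose good contrast without buried tissue showing, and tolerate stripes, because eliminating them admits deeper structures.
4. Clamp the lamp before labeling tissues anatomically, because gray/white brightness can reverse.
5. Verify against stained sections, as the supporting evidence is limited.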